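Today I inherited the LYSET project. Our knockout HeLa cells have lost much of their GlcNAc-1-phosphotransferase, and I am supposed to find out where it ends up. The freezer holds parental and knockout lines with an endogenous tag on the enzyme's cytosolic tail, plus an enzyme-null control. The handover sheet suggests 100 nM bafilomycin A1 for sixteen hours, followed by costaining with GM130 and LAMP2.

What would Golgi staining tell me? Very little, because bafilomycin also neutralizes that compartment and may stop the enzyme leaving. That block is only inferred and varies by line, but it could reverse my answer.

I therefore need lysosomes that have never seen the drug. I will feed both lines dextran-coated magnetite for 24 hours, chase for 24, homogenize without detergent and recover lysosomes magnetically from the postnuclear supernatant, checking for Golgi and ER contamination.

Could the enzyme be digested before I see it? Yes, even hydrolase-poor lysosomes can manage that. Each line therefore needs an untreated dish and one given E64d, leupeptin and pepstatin A for the final 24 hours, with matching coverslips and the null line for background.

I will blot precursor, mature enzyme and fragments against LAMP2, exposing the region around 15–20 kDa generously for possible stubs. Extra enzyme with fragments in knockout lysosomes, or an excess uncovered by inhibitors, would support delivery. If I see neither, I will record the destination as unresolved.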